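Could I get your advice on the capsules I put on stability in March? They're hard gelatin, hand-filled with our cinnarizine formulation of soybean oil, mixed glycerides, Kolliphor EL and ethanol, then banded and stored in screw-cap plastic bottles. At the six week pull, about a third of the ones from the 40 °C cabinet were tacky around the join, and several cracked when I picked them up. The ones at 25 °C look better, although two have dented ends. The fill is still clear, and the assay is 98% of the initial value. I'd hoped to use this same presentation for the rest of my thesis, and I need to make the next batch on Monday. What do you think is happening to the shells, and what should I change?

My best bet is the ethanol. It migrates into gelatin, softening the shell and band, then escapes, which can leave dents. The fill can also draw water from the shell and make it brittle. Humidity entering the bottles is the next suspect, especially at 75% RH, followed by fill seeping through imperfect bands.

To separate these, wipe a tacky join on filter paper, where a lasting grease spot means leakage. Weight loss in intact capsules points to escaping ethanol or water, and gain to humidity. Your assay and clear fill are reassuring, but won't reveal ethanol loss.

For Monday, I'd replace the ethanol with more of your glyceride and Kolliphor blend. Start a cinnarizine solubility check today, load at no more than about 80% of that value, and confirm it still disperses well. If you need the ethanol, keep it to about 5% and try HPMC capsules with an HPMC band. They resist cracking better, though they can still lose ethanol.

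Keep the joins free of oil, dry the bands overnight, and store in tightly sealed glass without desiccant, which embrittles gelatin. Put both shell types, with empty controls, at 40 °C for two weeks before committing your thesis to either. If both fail, store the original fill in sealed glass vials and encapsulate it just before use.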